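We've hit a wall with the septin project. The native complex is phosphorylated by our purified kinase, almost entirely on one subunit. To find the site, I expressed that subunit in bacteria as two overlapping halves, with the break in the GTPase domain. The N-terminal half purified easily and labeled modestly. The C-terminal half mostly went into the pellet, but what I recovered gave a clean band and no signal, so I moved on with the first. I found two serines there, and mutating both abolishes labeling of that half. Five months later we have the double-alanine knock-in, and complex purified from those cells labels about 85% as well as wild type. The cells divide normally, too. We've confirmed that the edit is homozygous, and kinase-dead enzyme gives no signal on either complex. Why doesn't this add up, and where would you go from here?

The main site is most likely in the C-terminal half. Splitting the GTPase domain probably misfolded it, which can hide a site even when the band is clean. Your two serines are probably minor sites or normally buried, so normal division says little about the main site's function.

- Phosphatase-treat wild-type and knock-in complexes, remove the phosphatase, and incubate with cold ATP and active or dead kinase. Map by mass spectrometry using two proteases. This also tests the less likely possibility that other sites compensate.
- If material is limiting, coexpress the full-length subunit with its septin partners in bacteria.
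- If coverage is poor, delete the terminal extensions within that complex, leaving the GTPase domain whole. Also try nested C-terminal pieces of about 120 residues around conserved candidate sites, including those in the GTPase domain. A shorter piece can label when its parent doesn't.

Before making another knock-in, require that your mutations, including any threonines, remove labeling from the intact complex.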